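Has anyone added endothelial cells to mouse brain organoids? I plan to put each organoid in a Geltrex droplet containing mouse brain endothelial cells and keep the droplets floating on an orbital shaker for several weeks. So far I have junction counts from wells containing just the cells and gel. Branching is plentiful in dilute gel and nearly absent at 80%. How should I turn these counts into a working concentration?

Most people would pick the dilution with the most junctions, but that is likely to be too soft. Start at 80%, mixing four volumes of Geltrex with one of cell suspension. The droplet carries cells temporarily and delivers them to the organoid as it degrades, so networks can form on the tissue despite poor branching in gel alone. Even 60% droplets break easily with handling and shaking. This starting point rests on limited human work, so compare neighboring concentrations on shaken mouse organoids, scoring intact droplets and CD31 networks.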